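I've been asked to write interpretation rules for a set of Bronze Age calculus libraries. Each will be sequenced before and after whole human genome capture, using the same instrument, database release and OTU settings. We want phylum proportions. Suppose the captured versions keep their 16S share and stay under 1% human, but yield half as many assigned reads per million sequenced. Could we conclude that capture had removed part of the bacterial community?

A software mismatch would be the obvious suspect, but identical databases and settings dispose of that.

I notice that we'd be using the amount of accepted data to make a claim about its makeup. A smaller total can't distinguish the loss of particular categories from a thinning of all of them. Our total is assigned reads and our categories are phyla. If I read the shortfall as missing bacteria, I could throw out adequate profiles, and counting taxa at unequal depths would seem to back me up.

A drop of about half is a recognised outcome of this capture in calculus, even with those reassuring summary figures and longer human fragments. The reads still assigned give similar phylum proportions. I can't supply a cause. Host sequences or artifacts passing alignment and failing OTU picking are an untested possibility.

My rule will be to report lower assignment, without inferring lost taxa. I'll inspect the rejected reads for host matches, low complexity and chimeras. Then I'll rarefy each pair to the same assigned count, aiming for about 1,700 or more, and compare phyla directly. Claims about genera or diversity will need their own validation.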